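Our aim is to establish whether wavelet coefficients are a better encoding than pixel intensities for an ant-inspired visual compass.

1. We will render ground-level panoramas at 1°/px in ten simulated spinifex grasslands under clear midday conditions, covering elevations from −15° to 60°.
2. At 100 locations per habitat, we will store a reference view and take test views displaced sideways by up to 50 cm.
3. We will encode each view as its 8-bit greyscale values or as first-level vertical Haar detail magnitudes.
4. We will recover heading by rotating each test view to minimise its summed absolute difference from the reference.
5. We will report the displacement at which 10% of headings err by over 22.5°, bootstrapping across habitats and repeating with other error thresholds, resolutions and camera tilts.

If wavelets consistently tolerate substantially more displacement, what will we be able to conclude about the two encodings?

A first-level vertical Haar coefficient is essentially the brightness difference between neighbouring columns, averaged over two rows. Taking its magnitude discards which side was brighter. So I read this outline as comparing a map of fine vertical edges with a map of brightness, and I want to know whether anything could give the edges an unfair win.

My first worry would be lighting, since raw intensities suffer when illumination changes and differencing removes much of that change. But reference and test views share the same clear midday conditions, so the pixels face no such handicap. Constant lighting could still be unfair in another way, though. Which pixels contribute most to the summed difference? These panoramas will be largely bright sky, so the biggest mismatches should occur where sky in one view overlaps dark vegetation in the other. The best rotation will tend to align the large silhouettes of nearby tussocks, and those are the objects that shift most when the camera moves sideways.

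Haar details are almost zero across smooth sky, so that encoding gets sky removal for free. Its whole advantage could come from this, and changing thresholds, resolutions or tilts would leave the two effects entangled.

I would add a pixel baseline in which the renderer's sky mask sets the sky to zero in both stored and test views, keeping terrain intensities intact, and confirm that this lowers the contrast between sky and vegetation. Wavelets would earn the claim only by beating that baseline. As outlined, a win would show that they outperform greyscale with a bright sky left in, and would leave open which encoding is better.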